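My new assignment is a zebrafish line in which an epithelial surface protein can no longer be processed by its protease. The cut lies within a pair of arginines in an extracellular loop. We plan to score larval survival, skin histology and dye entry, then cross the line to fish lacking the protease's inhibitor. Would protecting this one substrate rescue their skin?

My first thought is to turn both arginines into alanines so the enzyme can't slide to the neighbor. Mouse EpCAM is my reason to resist. There, that edit gives a severely leaky gut and early death, much like a knockout, although the protein is plentiful and sits at the membrane. Changing only the arginine before the cut to glutamine or leucine blocks most excess cleavage with milder, later disease. I can't assume a fish protein will behave that way, but a null-like allele would make a failed rescue uninterpretable. I'll start with the smaller edit and test it in the animal.

First, I'll change only the P1 arginine, just before the cut, to glutamine. I'll co-express it with the protease and blot beside wild type. If it is still readily cleaved, I'll try a conservative replacement at the neighbor and put that version through all the same tests. I'll still check abundance and localization, but only as a screen for gross defects.

Second, and most important, I'll compare the first homozygotes with wild-type siblings, substrate knockouts and protease knockouts for survival, histology and dye entry. I need to obtain both knockout lines now and find an age at which they differ. If my readouts can't separate them, they can't place my allele. A match to the protease knockout would encourage me, though it wouldn't demonstrate the same mechanism.

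Third, I'll measure cleavage in larval tissue, and repeat that later in the inhibitor-deficient background. EpCAM single mutants look fully resistant in cells yet undergo some cutting in gut lacking the inhibitor.

Finally, I'll include the protease knockout in the rescue experiment, to see how much removing the enzyme itself can achieve. I'm going ahead with the single glutamine edit, and any line that resembles the substrate knockout gets dropped before the cross.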